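Leak through an electrode's seal can rival the entire proton current of a small suppressor cell from a mouse tumour. It distorts the voltage at which that current appears to reverse, so the customary quality requirements would probably exclude many valid recordings. In general, rules written for prominent signals miss real but slight ones.

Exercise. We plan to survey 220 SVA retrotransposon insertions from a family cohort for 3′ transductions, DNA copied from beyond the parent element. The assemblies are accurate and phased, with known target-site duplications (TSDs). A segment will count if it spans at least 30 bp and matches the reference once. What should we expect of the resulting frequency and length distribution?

Solution. Eligibility is settled here before any independent evidence is consulted. Wherever that happens, true cases lacking the required trait disappear together. The length floor resembles the demand for a large current, and uniqueness resembles the demand for an ideal reversal voltage. Expect too low a frequency, and a distribution with its shortest members missing. The analogy cannot say how many.

For SVA, real transductions reach down to about 9 bp and are often just the parent's TSD. Retain these, and confirm each against the sequence directly following a candidate parent's tail, taking care not to use the new insertion's own TSD. Longer segments may match siblings as well as their origin. Exclude hits followed by poly(A) or bracketed with an SVA by one TSD pair, then report frequencies with and without the short calls.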